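Sorting by the surface proteins CD11b and CD45 is meant to collect microglia, the brain's resident immune cells. When these develop without the actin regulator Arp2/3, however, a subset loses much of its CD11b, for unknown reasons. The customary selection then risks throwing away the most altered cells.

Tumor immunologists face a similar difficulty with tetramers, probes that recognise T cells by their receptors. After vaccination against a self antigen, these can miss impaired cells that a cytokine assay still detects, probably because the receptors are too sparse or bind too weakly.

The mechanisms need not be related. In both cases, the condition under study weakens the evidence by which a cell is admitted to the count.

**Worked case**

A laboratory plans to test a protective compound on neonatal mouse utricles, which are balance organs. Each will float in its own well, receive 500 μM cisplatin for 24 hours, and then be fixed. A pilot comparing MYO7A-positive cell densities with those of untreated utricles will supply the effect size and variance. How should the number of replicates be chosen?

MYO7A controls admission here, as CD11b and tetramer binding do above. If cisplatin dims it, the pilot will exaggerate the loss available for rescue, and the study may be sized to detect a change in staining.

There is good reason to suspect this. In neonatal mouse cochlear explants, the same exposure leaves hair cells intact with barely detectable MYO7A, probably through inhibited protein synthesis. The signal recovers almost fully after a day without drug.

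Whether utricles do likewise must be checked before any power calculation. In the pilot, count phalloidin-labelled bundles or cuticular plates above intact nuclei, and tally MYO7A separately. Add a 24-hour washout group, in which fading should reverse without a rise in structural counts. Calculate replicates from the structural counts, at a dose that demonstrably removes cells.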